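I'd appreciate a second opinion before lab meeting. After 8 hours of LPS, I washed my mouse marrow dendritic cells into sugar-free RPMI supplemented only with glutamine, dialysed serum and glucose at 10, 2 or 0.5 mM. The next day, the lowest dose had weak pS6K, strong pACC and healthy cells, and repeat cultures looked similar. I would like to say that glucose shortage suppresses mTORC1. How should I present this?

Present it with exactly that conclusion. Extra caution is needed when galactose stands in for glucose, because the respiration it permits keeps AMPK from shutting down mTORC1. Your recipe contains glucose as its only sugar, so the series measures shortage directly.

Show the lanes in concentration order, plot pS6K relative to total S6K for each culture, and put pACC and viability underneath. Describe the stronger pACC as consistent with AMPK activation, and state that the finding applies about a day after stimulation. You have no need to redesign the media.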